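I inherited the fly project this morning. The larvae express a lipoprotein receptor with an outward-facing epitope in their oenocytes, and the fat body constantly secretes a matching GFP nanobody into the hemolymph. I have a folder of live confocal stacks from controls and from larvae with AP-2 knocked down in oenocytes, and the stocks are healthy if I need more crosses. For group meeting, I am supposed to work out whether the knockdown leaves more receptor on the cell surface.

Before comparing genotypes, I need to find out where the green in control cells comes from. The nanobody is never rinsed away and rides inward with the receptor, so it marks past surface visits too. I can't count on acid and proteolysis to erase that record.

I'll sum punctate and diffuse fluorescence separately after background subtraction. Then I'll bleach each pool using a directly tagged receptor. Membrane should refill by lateral diffusion, while isolated vesicles should recover poorly. Immobile surface clusters could fool me, so I also want overlap with AP-2 and Rab7.

That split sets my prediction. With surface signal S, internalization rate constant k and internal fluorescence lifetime T, the steady-state total is S(1 + kT). If the inside is three times as bright as the surface, a complete block dims the cell unless surface signal at least quadruples. If the membrane dominates, the cell may brighten, as it might with a pHluorin readout. Support for dimming is limited to one worm receptor, so I need my own numbers.

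Next I'll add a cytoplasmic red tag. Red-only spots are probably biosynthetic carriers, and two-color spots contain receptor that has reached the surface. Receptor lacking the epitope should give no green.

For each genotype, I'll record total green and puncta density separately. If both drop, my first suspect is reduced uptake. I'll still check red for low expression or retention near the nucleus, and confirm that nanobody reaches the hemolymph.

I also want an acute block with temperature-sensitive shibire, warming controls identically and counting by region. Vanishing puncta would support an endocytic origin. Persistent ones wouldn't exclude it, so I'd verify the block and return to the two colors, endosome markers and AP-2 knockdown.

Finally, I'll judge receptor distribution from a direct tag at the endogenous locus, since overexpression alone can misplace it.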